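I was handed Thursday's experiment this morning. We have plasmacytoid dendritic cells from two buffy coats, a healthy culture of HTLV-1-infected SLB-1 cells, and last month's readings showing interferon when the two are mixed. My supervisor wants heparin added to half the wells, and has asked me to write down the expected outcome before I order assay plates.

My instinct says inhibition, since the virus binds heparan sulfate. But where is my virus? It sits in intact surface matrix, probably beyond competition, and heparin's long chains could stick that matrix to the dendritic cells. I'll therefore write down more contacts and more interferon.

I need conjugate counts at 4–5 hours and interferon at 20–24, each against donor-matched untreated wells. Transmission may not budge, so it gets its own reporter assay. Support for this is slim, so I'll try several doses and check whether heparin also shifts a soluble TLR7 agonist response.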